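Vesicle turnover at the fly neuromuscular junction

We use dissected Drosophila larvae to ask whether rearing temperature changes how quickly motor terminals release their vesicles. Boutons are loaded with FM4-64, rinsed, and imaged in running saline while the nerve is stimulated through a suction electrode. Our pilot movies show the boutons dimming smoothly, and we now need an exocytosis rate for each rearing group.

1. Add a β-cyclodextrin scavenger, Advasep-7 or Captisol, to the wash, starting near 1 mM. It captures surface dye and lowers background.
2. Above all, keep it flowing through the baseline and every train, along with a glutamate receptor blocker effective in flies. Saline removes only dissolved dye, so slowly departing FM4-64 can ride back inside with retrieved membrane. If half returns, the apparent rate is roughly halved.
3. End with exhaustive stimulation, subtract what remains, and normalize to baseline, so that only releasable dye counts.
4. Divide each time window's rate of loss by its starting fluorescence. Report these values separately unless they are constant, because a single exponential assumes they are.
5. Run FM4-64 alone, FM4-64 with scavenger, and FM2-10 with scavenger. This guidance comes from hippocampal cultures, and results elsewhere are mixed, so larvae need their own test. FM2-10 dissociates much more quickly, and if it still destains faster, clearance must improve before you interpret rates.
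6. Keep the pilot movies out of the final comparison, because rates with and without scavenger are not interchangeable.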